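Anyone studying cancer drugs would assume that, if a proven dose stops raising the stress protein p53, something in the pathway is blocked. I've been reading that CX-5461 behaves this way in glutamine-deprived cells, yet ten times as much can bring the response back. The reason for the resistance is unresolved.

My other reading concerned embryonic neurons on stripes of a guidance cue. One population avoids standard stripes while another seems to ignore them, but collects on stripes five times stronger. The weaker signal probably can't stop those cells moving. I see a shared pattern, if no shared mechanism: "needs more" gets read as "cannot".

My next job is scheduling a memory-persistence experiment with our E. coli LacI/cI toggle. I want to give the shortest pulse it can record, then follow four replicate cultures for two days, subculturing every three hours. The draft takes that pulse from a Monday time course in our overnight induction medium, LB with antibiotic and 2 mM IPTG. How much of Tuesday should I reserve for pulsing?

My timetable hangs on a limit found at one strength, inherited from an easier task. Whatever needs a harder push will look impossible in that test. Short pulses are my equivalent of the deprived cells and the seemingly indifferent neurons. Monday might well say four hours, and I'd spend two days following the memory of a "minimal" pulse that was several times longer than necessary.

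I can't book Tuesday yet, because the shortest recordable pulse is a function of concentration. With fivefold more IPTG it can be around 30 minutes, though the evidence is too narrow to assume that for our strain. Monday becomes a grid of 2, 5, 10 and 20 mM by 15, 30, 60 and 240 minutes. I'll watch growth, wash twice and count on cells after several doublings. Once more inducer stops helping or starts harming, I'll refine the timing and build the schedule around that dose and duration.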